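A killer yeast assay is meant to tell you whether one yeast responds to another's toxin. You look for clearing, stain for dead cells, and count colonies. All three can say no while the cells respond by elongating, because all three measure inhibition or death. Piling up readouts cannot answer a question to which they are all blind.

Carry that thought to gene regulation.

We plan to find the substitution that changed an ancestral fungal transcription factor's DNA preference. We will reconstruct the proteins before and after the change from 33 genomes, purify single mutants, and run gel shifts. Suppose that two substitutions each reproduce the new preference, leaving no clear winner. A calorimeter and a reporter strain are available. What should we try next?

Notice that every assay on offer measures the same kind of thing, so their agreement would leave the same gap. The yeast tests all ask about harm; ours all ask what a residue does, and none asks when it appeared. With only 33 genomes, independent later gains could have been reconstructed as one early change. Calorimetry and reporters might then crown the stronger substitution, although the weaker one did the historical work.

A residue can recreate a shift that happened before it existed, and we should check for that here. The yeast worker can look harder at the same plate, but we need new sequences. Collect homologs within each descendant lineage, especially early offshoots, along with close outgroups. Re-estimate the tree and ancestors and map both sites. A residue missing from early branches but present in separate nested clades is suspect. Retest whichever candidates remain on the branch in the revised older ancestor.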